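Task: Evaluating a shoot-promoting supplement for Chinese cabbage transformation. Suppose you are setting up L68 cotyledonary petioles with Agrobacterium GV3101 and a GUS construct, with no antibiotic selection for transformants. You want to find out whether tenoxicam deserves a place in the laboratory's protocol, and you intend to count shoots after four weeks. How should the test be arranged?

Action: Put 50 µM tenoxicam in the germination medium for 4–5 days, and in no later medium. Petioles from these seedlings produce around 40% more shoots, which restores part of what inoculation costs. Supplying the same concentration during co-cultivation or shoot induction brings no improvement, so a test confined to those steps wrongly rejects it.

Check: Raise control seedlings on solvent alone and inoculate both sets alike. Score total and transgenic shoots by explant, because extra shoots need not be extra transformants. Retain the treatment if independent transgenic shoots increase.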